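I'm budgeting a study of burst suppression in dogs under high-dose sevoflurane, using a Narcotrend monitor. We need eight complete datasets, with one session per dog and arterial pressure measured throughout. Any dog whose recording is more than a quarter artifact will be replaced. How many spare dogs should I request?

That depends on whether your replacement rule picks out strong responders. Where responding means producing less signal, a device may class the best responses as failed measurements. You could then keep swapping out your most suppressed dogs until you had eight unusually resistant ones.

With SedLine, heavy suppression in still dogs is sometimes scored as artifact, although it can equally be present when artifact is low. Results vary between anesthetics for unknown reasons. Your monitor uses different software, so it needs its own check.

Before settling numbers, run a pilot and examine the raw trace alongside suppression ratio and muscle activity. See whether flags appear as the EEG flattens and recede on lightening, with the electrodes undisturbed. Keep dogs whose flagged traces are flat with quiet muscles and good impedance, and base your spares on the losses from movement or electrode failure.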